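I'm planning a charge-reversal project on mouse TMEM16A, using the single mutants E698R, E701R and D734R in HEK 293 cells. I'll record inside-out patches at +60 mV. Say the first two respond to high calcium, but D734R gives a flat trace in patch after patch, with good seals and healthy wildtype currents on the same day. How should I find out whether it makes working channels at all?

Most people would raise calcium to 10 mM and then try strontium. High calcium is adequate for E698R and E701R, but D734R stays silent in 10 mM of either ion even though its channels are in the membrane and able to open.

Use cadmium. It is an unlikely-looking choice, being about a thousandfold weaker than calcium on wildtype, but at millimolar concentrations it opens D734R robustly.

1. Make 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, at pH 7.2. Keep it at that strength, since 100 µM is a poor activator even of wildtype. Handle it as a toxic metal and collect the waste.
2. Leave out EGTA and all other chelators, which would bind the cadmium.
3. Excise a patch, hold it at +60 mV, and record the baseline and the response to high calcium.
4. Wash, then apply the cadmium solution to the cytoplasmic face at the same voltage.
5. Wash again and check that the current falls back to baseline, so that you don't mistake a failing seal for a response.
6. Repeat on patches from untransfected cells, which should lack the current.

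Don't treat the amplitude as a maximum, because some mutants are still unsaturated at 10 mM. The response also won't tell you whether the calcium site is intact or whether the defect is in binding or gating. Cadmium might get by with fewer coordinating side chains, or it might act elsewhere on the protein, and neither explanation is proven.

A patch that responds to neither ion settles nothing, so pull another. Once you have a reversible cadmium current specific to transfected cells, report that D734R forms working channels with severely impaired calcium activation.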